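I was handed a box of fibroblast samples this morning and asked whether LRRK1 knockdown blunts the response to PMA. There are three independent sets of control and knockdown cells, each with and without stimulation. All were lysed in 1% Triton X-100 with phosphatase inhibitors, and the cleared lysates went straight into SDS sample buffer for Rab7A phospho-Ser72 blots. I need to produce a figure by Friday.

Lysing in Triton is routine, and its weakness appears when LRRK1 is then immunoprecipitated for a kinase reaction. The protein comes down normally but has little activity. For that job I would want 0.3% CHAPS or 1% digitonin, which keep it closer to recombinant enzyme.

These lysates, though, went directly into sample buffer. The phosphate I am measuring was attached inside living cells, and nothing requires the kinase to work after lysis. Triton is suitable, and I have no reason to ask for new samples. A milder detergent would actually cost me about half of the extracted Rab7A.

I will load equal protein and probe for phospho-Ser72, total Rab7A, LRRK1 and a loading control, keeping exposures in the linear range. After confirming the knockdown, I will divide phospho-Rab7A by total Rab7A in each lane. Then I will compare the PMA response between control and knockdown cells within each set and plot all three sets. Every sample shares one buffer, so the comparison can go ahead as planned.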